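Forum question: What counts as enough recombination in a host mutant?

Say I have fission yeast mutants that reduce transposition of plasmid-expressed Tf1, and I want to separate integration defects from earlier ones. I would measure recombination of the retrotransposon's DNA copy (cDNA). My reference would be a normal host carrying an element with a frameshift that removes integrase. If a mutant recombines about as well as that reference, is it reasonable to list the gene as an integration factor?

**Best answer:** You could end up listing genes whose loss does more than block integration. With plasmid-expressed Tf1 in fission yeast, the frameshift cuts recombination to about half of normal, but an element making stable, catalytically dead integrase keeps around two-thirds. A host can therefore meet your reference while falling short of a purely catalytic block. Integrase protein probably assists recombination without catalysis, though reporter differences could account for some of the gap.

Here is how to choose the reference and apply it.

1. Put wild-type Tf1, the frameshift and an integrase active-site mutant into your normal host. Use the same reporter throughout and at least three independent isolates of each.
2. Verify that both mutant elements transpose at background level and that the active-site mutant has normal amounts of integrase.
3. Induce the controls and candidates together for four days in liquid. Calculate recombinants per viable cell, correcting for dilution. Replica-printed patches miss drops of about twofold.
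4. Compare the two mutant controls. If the active-site mutant is reproducibly higher, make it your baseline. If they match, your frameshift is adequate.
5. Set a cutoff from the scatter among your replicates. For strains below it, measure cDNA, because low recombination alone doesn't prove an earlier defect.
6. Immunoblot every candidate for integrase and the structural protein Gag. Passing doesn't guarantee normal expression, so set aside strains with either reduced twofold or more.

You might also want to know why a particular host recombines above the frameshift level. In that case, put both mutant elements into that host, since the frameshift removes any residual integration counted as recombination along with the protein. An active-site score above the frameshift indicates a noncatalytic contribution, while equal scores point to catalysis.

For your list, take forward the strains that pass both the chosen baseline and the blots.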